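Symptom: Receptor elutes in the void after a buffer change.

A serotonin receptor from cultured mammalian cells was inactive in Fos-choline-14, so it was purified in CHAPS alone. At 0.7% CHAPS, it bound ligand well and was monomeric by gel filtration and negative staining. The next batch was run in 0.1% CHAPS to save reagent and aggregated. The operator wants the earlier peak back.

**Cause:** There is too little detergent. Generous CHAPS becomes a problem when a receptor stays oligomeric in it and needs Fos-choline-14 for dispersal. There, 0.1% CHAPS can suffice because an equal or greater weight of Fos-choline-14 furnishes micelles. This receptor, however, was already an active monomer in CHAPS, and its buffer has no other source of micelles.

**Remedy:** Follow the ordinary rule of staying above the critical micelle concentration, roughly 0.5%. Purify fresh material at 0.7% CHAPS and confirm size and binding. No second detergent is needed.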